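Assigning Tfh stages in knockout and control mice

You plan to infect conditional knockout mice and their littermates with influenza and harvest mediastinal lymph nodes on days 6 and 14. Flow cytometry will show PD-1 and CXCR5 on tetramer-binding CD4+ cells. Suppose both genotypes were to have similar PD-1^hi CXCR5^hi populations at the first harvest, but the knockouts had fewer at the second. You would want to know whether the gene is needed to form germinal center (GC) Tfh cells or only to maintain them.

The PD-1^hi CXCR5^hi gate contains different stages at different times after influenza infection. It is populated by days 6–7, before GCs have formed, and Bcl6 in those cells resembles that of the intermediate gate. Once GCs are mature, the high gate carries far more. One possible reason is that dendritic cells start Bcl6 expression and B cells later boost it. Equal early frequencies therefore do not show that GC-Tfh cells formed normally.

The early mismatch is not seen alike in all labs, so work through these steps in controls as well as knockouts.

1. Find out whether each harvest has GCs. Enumerate GC B cells, and reserve nodes for imaging of GL7+ areas lacking IgD.
2. Within tetramer-binding CD44^hi CD4+ cells, set CXCR5-negative, intermediate and high gates. Lock these and the instrument settings across days and genotypes.
3. Add an anti-Bcl6 stain and export mean fluorescence intensity (MFI) for all three gates, with naive CD4+ cells as the reference. Do not substitute percent positive, which can score moderate and bright cells alike.
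4. For each mouse, work out (MFI of high gate − MFI of naive cells) / (MFI of intermediate gate − MFI of naive cells). Read a result near 1 as intermediate Bcl6 in the high gate.
5. Plot the underlying MFIs as well. Time or genotype could change the denominator, and the ratio has no validated GC-Tfh boundary.

Let the controls decide the interpretation. If their high gate is occupied only when GCs are present, ordinary gating can stage the cells. If their day 6 cells are already about as bright for Bcl6 as their day 14 cells, use GC B cell numbers and images to decide whether that harvest represents GC-Tfh formation. If they are intermediate, conclude only that the knockouts reach an early stage, and test formation by comparing Bcl6 intensity and GCs at an added harvest just after control GCs appear.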